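The mass is right and the retention time is right, so a hurried analyst assigns the whole peak to one form of the pollutant microcystin. Yet isomers missing a different methyl group can hide there and inflate the result. Only fragments that locate the methyl distinguish them. Whenever relatives coincide on a measurement, you must probe the place where they differ.

Now take a cloning job.

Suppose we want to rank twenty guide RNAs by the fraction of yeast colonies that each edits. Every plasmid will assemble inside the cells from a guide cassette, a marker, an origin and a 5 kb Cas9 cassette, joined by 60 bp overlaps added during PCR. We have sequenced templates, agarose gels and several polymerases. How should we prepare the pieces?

You might choose the most accurate enzyme and accept a clean band. But that band is our analyst's peak, and the hidden isomer is a cassette lacking an overlap, just 1% shorter. Yeast can close the plasmid without Cas9, making good guides look mediocre.

Our molecules differ at their tips, so we probe there. Long amplicons probably can have incomplete ends, and although evidence is sparse, this can limit assembly more than point mutations. Re-amplify each purified, diluted piece with 20-nucleotide primers matching its outermost bases, beside no-template and assembled-plasmid controls. Don't use your long primers, which would restore the very sequence in question. If a piece fails while the plasmid works, return to the original template with another polymerase, even a less accurate one. Try PrimeSTAR GXL first, and repeat the test.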